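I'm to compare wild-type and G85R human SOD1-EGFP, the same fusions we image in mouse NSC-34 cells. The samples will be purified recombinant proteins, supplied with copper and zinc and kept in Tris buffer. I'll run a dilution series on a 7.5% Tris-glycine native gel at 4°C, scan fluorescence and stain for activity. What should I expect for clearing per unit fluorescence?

I'll be attributing activity by band position, which overstates it if a second enzyme runs in nearly the same place. Mouse cell lysates have just that trouble on this gel. Their own SOD1 crowds the EGFP fusion and can lend it activity, hence the use of tdTomato for such work.

But that requires host enzyme in the lane, and I'm loading purified protein. There is no mouse SOD1 to contribute, so the clearing at the fusion bands belongs to the fusion.

I expect strong activity from wild type, while G85R's will depend on how much copper it takes up and retains during the run. I'll keep the EGFP proteins, take ratios from the linear part of the dilution series, and normalize to wild type.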